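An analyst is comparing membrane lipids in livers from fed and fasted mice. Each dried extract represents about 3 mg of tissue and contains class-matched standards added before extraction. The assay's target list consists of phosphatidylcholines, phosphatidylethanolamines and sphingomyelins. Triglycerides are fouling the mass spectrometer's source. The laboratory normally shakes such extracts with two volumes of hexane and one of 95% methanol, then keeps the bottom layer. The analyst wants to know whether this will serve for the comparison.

Go ahead with the usual 95% methanol cleanup. The reason follows from how a lipid reaches the detector.

After shaking, each lipid is divided into an amount M in methanol and an amount H in hexane. Only the methanol is analyzed, so the signal is proportional to the original amount multiplied by f = M/(M + H). Let K be the concentration in hexane divided by that in methanol, and let r be the corresponding ratio of settled layer volumes. Then H/M = rK, which gives f = 1/(1 + rK).

When rK is very large, as for triglycerides, little reaches the instrument. When it is very small, f stays close to one even if the solvent changes somewhat. Lipids between these extremes are the vulnerable ones.

Ceramides fall in that middle range. With two volumes of hexane, their signal drops by about a quarter at 2% water and by over half at 5%, relative to anhydrous methanol. An assay that included them would call for about 2% water, which already removes most fat.

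This assay, however, targets only phosphatidylcholines, phosphatidylethanolamines and sphingomyelins. All three favor methanol from 0% to 5% water, and water affects them little or helps slightly. Sphingomyelin has a ceramide backbone, but its polar head group keeps it in the lower layer. There is therefore no reason to change the solvent.

Add 2 mL of hexane and 1 mL of 95% methanol to each dried extract. Vortex for 30 seconds three times, centrifuge for five minutes and remove the upper layer. Evaporate the lower layer under nitrogen at 30°C and reconstitute it for injection, diluting only as much as necessary. Quantify each lipid against its class standard and compare the groups as planned. Since fasted liver can be fatty, confirm triglyceride removal on a pooled sample, as with any routine cleanup.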